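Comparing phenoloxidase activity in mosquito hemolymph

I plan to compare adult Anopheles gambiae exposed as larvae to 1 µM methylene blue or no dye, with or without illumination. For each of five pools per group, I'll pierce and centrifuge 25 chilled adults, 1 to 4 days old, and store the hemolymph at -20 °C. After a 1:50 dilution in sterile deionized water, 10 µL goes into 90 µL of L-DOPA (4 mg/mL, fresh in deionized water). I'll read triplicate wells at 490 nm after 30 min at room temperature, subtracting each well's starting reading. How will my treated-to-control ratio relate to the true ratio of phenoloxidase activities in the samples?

We start in the mosquito, where most phenoloxidase is an inactive precursor. Piercing, spinning and thawing can activate some, while some active enzyme sticks to debris or is lost on freezing. Chilling limits those changes, and shared proportional losses cancel in a ratio. With no added activator, we measure the activity present in the prepared hemolymph, which need not represent its whole precursor reserve.

Could methylene blue travel with it? We began with only 1 µM, followed by metamorphosis and a 500-fold overall dilution into the well. Even hemolymph at the full exposure concentration would give just 2 nM. That is too little to matter optically or chemically, and the dye absorbs weakly at 490 nm anyway.

Now the equivalent of 0.2 µL of hemolymph meets about 18 mM L-DOPA. The substrate can also oxidize by itself, and subtracting the starting reading does not remove colour formed later. That would add the same amount to both groups and pull the ratio towards one. For example, a background equal to a quarter of the control's enzyme signal would turn a true 0.50 into 0.60. But rapid autoxidation is favoured by alkaline pH, metal ions and long standing. We have fresh L-DOPA in deionized water, which is mildly acidic, for only 30 minutes at room temperature. Roughly, we would expect a few thousandths of an absorbance unit, against enzyme signals of several hundredths to tenths. The enzyme's product, dopachrome, eventually proceeds to melanin, but with dilute enzyme, abundant substrate and a short incubation, colour should still track activity reasonably well.

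Our treated-to-control ratio should therefore closely match the true activity ratio in the samples, with any compression towards one too small to change the interpretation. A well containing water and L-DOPA would document that small background, but the comparison should work as planned.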